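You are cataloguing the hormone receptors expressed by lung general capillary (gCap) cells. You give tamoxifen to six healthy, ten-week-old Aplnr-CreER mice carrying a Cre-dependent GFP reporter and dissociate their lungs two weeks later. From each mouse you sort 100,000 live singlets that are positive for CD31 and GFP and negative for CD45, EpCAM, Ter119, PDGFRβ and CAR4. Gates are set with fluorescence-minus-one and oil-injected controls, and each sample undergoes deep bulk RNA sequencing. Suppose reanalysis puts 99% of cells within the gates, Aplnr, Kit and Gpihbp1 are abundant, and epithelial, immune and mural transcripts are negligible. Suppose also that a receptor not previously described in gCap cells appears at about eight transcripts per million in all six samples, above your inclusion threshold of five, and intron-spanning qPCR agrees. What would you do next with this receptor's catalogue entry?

Eight transcripts per million in six separate mice is unlikely to be sampling noise at this depth, and intron-spanning qPCR makes genomic DNA or misassigned reads poor explanations. I believe the transcript is in the tubes. Tamoxifen can alter hormone signalling, although two weeks should have allowed its acute effects to subside. The catalogue, however, will claim that gCap cells make this receptor, and bulk sequencing averages over everything I collected.

How much foreign RNA would be enough? If one cell in a hundred expressed the receptor at 800 transcripts per million, with similar RNA content per cell, it would supply my entire signal. That is high but plausible for a gene characteristic of another cell type. A 99% pure sort lets me assign abundant transcripts such as Gpihbp1 confidently, but a threshold of five offers little protection for scarce ones.

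Epithelial, immune and mural cells are unlikely sources, because their own abundant markers would have shown up. Excluding CAR4 should remove most aerocytes. That leaves arterial, venous and lymphatic endothelium, which carry CD31 and can pass every negative gate. Only GFP keeps them out, and Aplnr-driven recombination need not stop precisely where a capillary becomes a small vessel. Any such labelled cells would count towards my 99%, since reanalysis only repeats the same gates.

A small population of venular cells rich in this receptor could therefore accompany every sort, reproduce across all six mice and pass qPCR on the same material. I would then be placing a hormone response in the alveolar capillaries when it belonged downstream. The receptor may well be expressed weakly by gCap cells, but these measurements cannot distinguish the two possibilities.

I will mark the entry as detected in the sorted fraction, with its cellular source unresolved, and run single-molecule fluorescent in situ hybridisation alongside Aplnr and Kit on untreated lung sections that include larger vessels. It becomes a gCap entry if its transcripts lie within marked cells in the alveolar walls.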